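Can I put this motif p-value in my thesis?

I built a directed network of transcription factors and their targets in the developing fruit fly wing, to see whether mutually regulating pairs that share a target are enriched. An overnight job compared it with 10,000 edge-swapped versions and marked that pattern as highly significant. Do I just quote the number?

Quoted now, it could overstate your evidence by many orders of magnitude and describe the wrong quantity. Swapped networks inherit much of their predecessors' wiring, so one job may see only a sliver of the possible variation.

Submit at least four jobs with distinct seeds and compare their null histograms and significance calls. If they clash, use more swaps before and between samples, and call the result unresolved if that fails.

Also see whether your tool tests the pattern's number or its fraction of connected triples. Those can disagree outright, so report both, clearly labeled.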